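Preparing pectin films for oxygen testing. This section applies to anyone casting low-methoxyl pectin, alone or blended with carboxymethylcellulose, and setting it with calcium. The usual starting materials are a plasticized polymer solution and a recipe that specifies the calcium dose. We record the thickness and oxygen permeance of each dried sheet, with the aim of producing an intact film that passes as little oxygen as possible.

1. Weigh 186 mg of anhydrous calcium propionate, or 176 mg of calcium acetate monohydrate, per millimole of calcium required. Avoid the customary chloride, which lowers pH to roughly pectin's pKa of 3.5.
2. Mix in the dissolved salt and look for pH 4.4–5.0 after cooling. Most carboxyl groups can then bind calcium, which probably explains the lower oxygen permeance.
3. Include replicate equimolar chloride controls, because the benefit is inconsistent across laboratories.
4. Compare permeance times thickness at the intended humidity, so that thicker sheets gain no false advantage.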